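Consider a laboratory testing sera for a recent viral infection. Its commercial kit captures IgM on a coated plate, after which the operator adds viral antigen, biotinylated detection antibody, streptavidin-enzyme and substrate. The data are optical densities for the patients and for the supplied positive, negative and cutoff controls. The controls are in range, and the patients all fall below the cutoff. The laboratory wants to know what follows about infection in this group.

Accept these negatives only if an independently confirmed serum containing IgM against the virus reads positive in the same run. The rule follows from how colour forms.

As a simplified model, let C, A, D and E be the working fractions of capture antibody, antigen, detection antibody and enzyme, and let M represent specific IgM. Above background:

Patient signal ∝ C × M × A × D × E.

Some positive and cutoff controls consist of biotinylated IgM, which binds streptavidin itself:

Surrogate signal ∝ C × E.

Set A or D to zero. Every patient's signal vanishes while the surrogate is unchanged. Setting M to zero gives identical data, so neither replication nor an expectation of few cases separates the explanations. Only a well known to contain specific IgM does. The procedure follows.

1. Establish which expression describes your controls. If their composition is unclear, run them with and without antigen and detection antibody. Surviving signal indicates a bypass. This has been shown for one product, and its wider frequency is unknown.
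2. Put confirmed positive and negative sera in every run. Choose a reliably weak positive, because a large M can mask a reduced A or D.
3. Since reagents vary by lot, screen each with 8 to 10 negative, weak and strong sera, preferably beside a working lot. Twofold dilution endpoints expose smaller losses. Estimating sensitivity takes more sera.
4. Chart the independent positive's optical density and cutoff ratio, with limits of mean ± 3 standard deviations from good runs. Reject runs where it is not positive.
5. Hold unverified negatives for controlled retesting. Ignoring false positives, apparent prevalence = true prevalence × sensitivity, so zero sensitivity yields zero everywhere.
6. For troubleshooting only, exchange reagents singly between good and suspect lots to find the failed factor. Inform the manufacturer, retest affected sera and revalidate changed components.

This reasoning does not cover cross-reactions or sampling before IgM appears.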